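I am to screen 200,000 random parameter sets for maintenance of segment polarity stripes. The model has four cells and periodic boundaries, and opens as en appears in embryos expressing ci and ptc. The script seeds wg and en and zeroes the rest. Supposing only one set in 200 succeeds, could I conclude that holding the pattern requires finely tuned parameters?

Sampling error hardly matters, since that would still be a thousand successes. What bothers me is that molecules the embryo already has must be made from scratch. In a system with alternative stable states, that catching-up period can decide the outcome permanently. Here WG could switch on en in the wrong cells before the repressor CN accumulates. Sets perfectly able to hold stripes would fail, and I would blame fine tuning for a score that might be sixfold too low.

So I couldn't conclude that yet. For each set, I'll use a root finder to obtain the one-cell steady state of ci, CI, CN, ptc and PTC, with EN and HH at zero. Those values go into every cell outside the en stripe, wg cells included, while en cells keep their zeros. Then I'll run both starts on identical sets and report both fractions, using the equilibrated one to discuss maintenance.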